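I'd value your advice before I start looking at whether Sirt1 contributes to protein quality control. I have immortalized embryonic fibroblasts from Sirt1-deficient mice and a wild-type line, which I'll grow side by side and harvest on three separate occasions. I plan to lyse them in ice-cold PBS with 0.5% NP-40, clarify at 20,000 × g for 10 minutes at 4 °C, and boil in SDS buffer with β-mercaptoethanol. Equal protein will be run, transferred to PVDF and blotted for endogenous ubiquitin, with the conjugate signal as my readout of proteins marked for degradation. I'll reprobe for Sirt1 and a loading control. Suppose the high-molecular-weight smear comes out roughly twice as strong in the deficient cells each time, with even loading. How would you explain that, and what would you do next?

Let's start with what the smear measures: the balance between adding ubiquitin and removing it, by degradation or deubiquitination, among detergent-soluble proteins.

Could the deficient cells simply make more ubiquitin? Supply would have to limit conjugation enough to double the smear. Cells regulate their free pool, and conjugation depends largely on substrates and ligases, so that is an unlikely main cause. Increased ubiquitin expression is also a common response to protein stress. We can check the free monomer on a high-percentage gel.

Our mild lysis leaves deubiquitinases active and pellets aggregates. To manufacture a twofold difference, though, chain loss or solubility would have to differ substantially between identically handled cold lysates. Some loss from both is likelier. Adding N-ethylmaleimide and comparing a direct hot SDS lysate would settle it.

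The larger uncertainty is that separately immortalized lines can differ for reasons besides Sirt1, and three harvests repeat the same comparison. That limits attribution until we put Sirt1 back.

I would read the result as real accumulation of ubiquitinated proteins, consistent with Sirt1 supporting protein quality control, through either limiting misfolding or aiding clearance. Next we should re-express wild-type and catalytically inactive Sirt1, expecting only the active enzyme to lower the smear if deacetylation matters. Then we can blot for K48-linked chains, measure proteasome activity, test autophagic flux with bafilomycin, and examine Hsp70 induction after heat shock. Normal clearance with weak chaperone induction would point to more misfolded substrate being produced.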